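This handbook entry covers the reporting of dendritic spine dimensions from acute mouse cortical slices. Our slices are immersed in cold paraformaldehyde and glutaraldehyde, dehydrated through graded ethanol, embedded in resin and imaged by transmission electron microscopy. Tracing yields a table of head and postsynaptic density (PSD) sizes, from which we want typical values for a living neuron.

Aldehyde immersion followed by conventional dehydration can shrink heads while sparing PSDs, so neither raw sizes nor uniform scaling will do.

1. High-pressure freeze and freeze-substitute tissue from the same animals, because each structure needs its own near-native reference.
2. Provisionally multiply head diameters by 1.22 and volumes by 1.81, since nearly half the volume may be lost.
3. Keep PSDs as measured, because scaling them would inflate their areas by about half.
4. Check that your final head and PSD distributions overlap the frozen ones, as findings differ between laboratories.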